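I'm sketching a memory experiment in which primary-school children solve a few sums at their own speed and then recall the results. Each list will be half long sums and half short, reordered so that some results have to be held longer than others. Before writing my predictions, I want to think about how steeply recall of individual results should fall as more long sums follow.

The usual first move would be to plot recall against later long sums and expect a clear decline. But my longest-held results will tend to come from short sums, and children aged 7 to 11 remember those better than long-sum results. If the effects add, I should expect a slope shallower than the real forgetting, even within one position.

I'll estimate the long-sum cost separately at the final position, where nothing follows. My prediction of a decline will apply to results matched on both position and their own sum's length.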